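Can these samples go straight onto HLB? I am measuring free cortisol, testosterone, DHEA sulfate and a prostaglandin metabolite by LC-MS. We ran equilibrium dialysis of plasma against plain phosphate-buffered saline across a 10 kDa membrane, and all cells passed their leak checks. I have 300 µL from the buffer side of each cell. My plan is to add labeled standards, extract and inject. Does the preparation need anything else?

A hasty answer would treat these as plasma samples and prescribe steps to release analytes that are already free. Your plan is fine.

In whole plasma, bound steroids can be dragged down when the protein is precipitated. That is when it helps to digest first with proteinase K, at about 0.4 mg/mL with calcium for 15 minutes at 37 °C. You, however, collected the buffer side of an intact 10 kDa membrane. Albumin and the binding globulins stayed in the other chamber, so there are no carriers to digest or precipitate. Enzyme would only put protein into a clean sample.

Mix in your standards and load onto about 10 mg of conditioned HLB. Rinse with 500 µL of water and 500 µL of 5% acetonitrile, then elute with 500 µL of acetonitrile. Dry the eluate and redissolve it in your injection solvent. As with any extraction, check recovery from the raw areas of buffer spiked before and after cleanup, and make sure your calibrators reach the low concentrations expected of free hormones.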